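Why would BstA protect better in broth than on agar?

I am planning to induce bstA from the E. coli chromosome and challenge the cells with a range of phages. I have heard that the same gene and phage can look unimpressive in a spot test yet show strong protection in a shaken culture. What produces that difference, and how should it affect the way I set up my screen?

The difference is real and common with induced BstA in E. coli, but its cause has not been settled. One possibility is that a reduced yield per infection still lets a plaque form, while the same reduction compounds over successive cycles in broth. Another is that freshly induced, aerated cells defend themselves better than cells in an overnight lawn.

Whichever explanation holds, a plate-only screen can lead you to discard a good defense. To measure multiplication, bring cells to OD600 0.4 in LB, induce for 15 minutes at 37°C, and infect 0.2 mL at a final 100–1000 PFU/mL. Shake for 2–4 hours, add 20 μL of chloroform, vortex, spin, and titer on a susceptible strain without the defense. Lambda, P1 and phi80 need cells grown to that density, with 0.2% maltose and 10 mM each of CaCl2 and MgSO4 in both infections and lawns. Run phi80 infections at 30°C and the rest at 37°C.

Compare output divided by input between induced and mock-induced cells from three independent cultures. For your screen, run this beside every spot test and report both results.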